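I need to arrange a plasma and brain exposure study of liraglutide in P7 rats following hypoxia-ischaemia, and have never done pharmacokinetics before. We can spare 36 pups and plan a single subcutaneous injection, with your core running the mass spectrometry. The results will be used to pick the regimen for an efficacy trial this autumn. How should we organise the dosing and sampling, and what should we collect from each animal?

Use one terminal sample per pup and build a composite curve, because P7 rats are too small for useful serial bleeding. I'd allocate four injured pups to each of 0.5, 2, 4, 8, 12 and 24 hours, plus three at 48 hours in case clearance is slow. That leaves four dosed shams at 4 hours to see whether injury increases brain entry, two undosed blanks and three spares.

1. Agree plasma volume, tubes and detection limits with us beforehand. Brain concentrations will be low, and we may need extra blank tissue for standards.
2. Spread litters and sexes across time points, and stagger dosing by ten minutes so collections don't collide.
3. Inject when you intend to treat in the trial. Without a preferred dose, 0.2 mg/kg is reasonable. Prepare 20 µg/ml fresh in PBS in low-binding tubes and give 10 µl/g under the scruff. Note leaks and save some solution for assay.
4. Return pups to the dam until sampling, since chilling and fasting can alter the kinetics. Avoid leaving a lone pup for the last collection.
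5. Under terminal anaesthesia, collect cardiac blood into EDTA, aiming for 200 µl. Keep it on ice, spin at 2,000 g for ten minutes at 4 °C, and freeze the plasma.
6. Perfuse with cold saline until the outflow clears. This matters most, because liraglutide is heavily albumin-bound and residual blood can swamp the brain signal.
7. Weigh and snap-freeze the injured and opposite hemispheres separately, then store everything at −80 °C.
8. Record actual dosing and sampling times, sex, litter, weight change, glucose, stomach milk and perfusion quality.

The mean curves will give you peak concentration, total exposure and an approximate half-life. As a rough guide, a half-life of 4 to 8 hours favours twice-daily dosing, while 12 hours or more favours daily. If brain levels are undetectable, choose on plasma exposure and tolerability. Try the regimen in one litter before autumn, as repeated doses may slow growth.

Plot glucose against time too, since semaglutide can make injured mouse pups hypoglycaemic, which may mask protection. That may not hold for liraglutide in rats, but if glucose falls, try a lower dose or 2 mg/g oral glucose and recheck in injured pups.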